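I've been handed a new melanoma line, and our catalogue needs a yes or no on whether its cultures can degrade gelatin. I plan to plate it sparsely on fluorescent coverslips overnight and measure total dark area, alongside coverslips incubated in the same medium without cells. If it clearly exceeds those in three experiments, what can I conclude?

I would be adding together contributions from different places, and such sums can play down a big change in one contributor. On gelatin, spots beneath cells can dilute a much larger shift in distant spots, which probably come from secreted protease but may be footprints. That misleads when the aim is to size a difference between lines or locate its source.

My line may well make both kinds. However, the catalogue asks only whether degradation happens, and either kind earns a yes. Adding them cannot turn two absences into a clear excess over the blank, and even a footprint is digested gelatin. I'll measure total dark area with one fixed threshold and, if it comes out as supposed, enter the line as gelatin-degrading.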